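A collection step misleads when it misses one particular kind of material. Cells from the adrenal tumour pheochromocytoma, for instance, are grown in domes of gel, but some crawl out and form organoids beyond the edge. Harvest only the dome, and a productive culture looks poor, because position decided what was collected.

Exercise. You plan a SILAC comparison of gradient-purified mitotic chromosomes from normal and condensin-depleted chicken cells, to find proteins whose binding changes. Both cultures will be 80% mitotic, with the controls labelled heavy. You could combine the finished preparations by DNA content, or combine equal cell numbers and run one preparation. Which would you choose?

Solution. A gradient band, like a dome, contains only part of what you want, and anything outside it goes uncounted. Here sturdiness, more than migration, probably decides what ends up inside. Condensin-depleted chromosomes are recovered about half as well as controls, even in one tube, so mixing cells makes unchanged proteins look halved. Histone normalization alone may not undo this.

Stray organoids can be picked up, but lost chromosomes must be made up for, so grow extra mutant cells and take the first option. Pool about three separate isolations per condition, measure DNA with PicoGreen before adding SDS, and mix equal masses. Confirm that core histones are balanced, then report log2 of each protein's mutant/control ratio divided by H4's.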